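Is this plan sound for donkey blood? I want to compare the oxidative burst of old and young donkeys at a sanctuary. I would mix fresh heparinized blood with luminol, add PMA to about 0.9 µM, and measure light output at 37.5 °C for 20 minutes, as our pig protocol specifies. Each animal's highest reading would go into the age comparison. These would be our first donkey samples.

**Best answer:** Your highest reading could understate the peak and make a slow donkey look like a weak one. In horse whole blood under these conditions, the light peaks at around 50–60 minutes. Whether that reflects the species or the assay is unsettled, so for donkeys it is a risk to check. Read your first few samples from both age groups every 5 minutes for 90–120 minutes, or until the signal clearly falls, alongside controls with buffer replacing PMA. Then choose a window that takes the slowest curve past its peak.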